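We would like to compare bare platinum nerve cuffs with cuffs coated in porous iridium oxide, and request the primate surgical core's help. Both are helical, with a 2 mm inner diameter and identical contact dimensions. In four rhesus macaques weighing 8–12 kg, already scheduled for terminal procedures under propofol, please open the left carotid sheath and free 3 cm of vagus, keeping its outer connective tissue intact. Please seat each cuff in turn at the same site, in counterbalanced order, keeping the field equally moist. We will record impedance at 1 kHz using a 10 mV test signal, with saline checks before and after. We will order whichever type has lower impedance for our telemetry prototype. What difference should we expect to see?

At 1 kHz, each cuff behaves roughly as an interface capacitance in series with the resistance of tissue and fluid. Smooth platinum offers around 20 to 50 microfarads per square centimetre, so an illustrative contact of one square millimetre contributes about 300 to 800 ohms of reactance. Porous iridium oxide has ten or more times the effective capacitance, reducing that to tens of ohms. The coating leaves the tissue resistance essentially unchanged.

Could that resistance hide the benefit? With 500 ohms in series, and the two terms combining at right angles, platinum would read about 600 to 950 ohms and iridium oxide just over 500. Larger contacts or more resistive tissue would narrow the gap, but that would be a true reflection of how these cuffs perform on a nerve.

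Fit could matter, because a loose cuff lets fluid carry current around the nerve. However, the macaque cervical vagus is roughly the right size for a 2 mm helix, and both types share the same geometry, site and intact sheath. Equal moisture and counterbalancing should keep drying or handling from favouring either, while the saline checks would expose coating damage. Each animal serves as its own control, so differences between nerves largely cancel.

I also wonder whether the measurement could disturb what it measures. Ten millivolts across several hundred ohms drives only about 10 to 20 microamps, or a few nanocoulombs per half cycle. That keeps the interface approximately linear and is very unlikely to excite the vagus appreciably. Propofol has no plausible way to favour one electrode material.

I expect iridium oxide to have the lower impedance, probably by tens of percent, approaching severalfold if the contacts are small, with a larger proportional advantage in saline. I am quite sure of the direction and less sure of the size without the contact area. The comparison suits your purchasing decision, so go ahead as planned.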